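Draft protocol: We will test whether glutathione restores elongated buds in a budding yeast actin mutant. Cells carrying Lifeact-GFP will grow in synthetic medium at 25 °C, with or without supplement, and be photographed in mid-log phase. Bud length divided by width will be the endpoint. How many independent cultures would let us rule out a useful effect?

Comments: The sample size depends on the control, and this control contains a probe that touches the structure being assessed. When a measuring tool alters every sample, replication only makes the altered value more precise. In brain slices, recording pipettes possibly leak nucleotides that silence connections, so even many clean recordings can undercount them.

Your equivalent is Lifeact, which can partly normalise the shape of a fission yeast actin mutant. That is only grounds for suspicion in budding yeast. If it happens, though, the gap between your groups could shrink, and a large experiment would confidently reject a useful supplement. Compare shapes with and without the reporter before fixing the number.

1. Pilot wild type and mutant, tagged and untagged, with and without glutathione, outlining all cells with calcofluor.
2. Estimate how much the tag changes both untreated shape and the treatment response, with confidence intervals.
3. If either shifts, base the sample size on variation among untagged cultures, and stain actin with phalloidin.
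4. Before declaring no effect, delete a glutathione-degrading enzyme and retest, keeping an untreated deletion control. Stronger rescue would favour action of the intact molecule over nutrition.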